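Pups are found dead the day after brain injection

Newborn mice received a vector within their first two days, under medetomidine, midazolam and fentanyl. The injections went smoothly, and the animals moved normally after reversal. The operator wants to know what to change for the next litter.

Blaming the vector or the dam because the pups woke well clears the anaesthetic too soon. At standard doses, this combination can kill mice under about 48 hours old after a delay of 12-24 hours.

Move the procedure to 48-72 hours after the final birth. Neither dose reduction nor extra nursing is known to help, so earlier work needs a different approved anaesthetic. Because the threshold is approximate, treat only a few pups initially, and monitor them against untreated littermates for at least 24 hours, including overnight, before resuming.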